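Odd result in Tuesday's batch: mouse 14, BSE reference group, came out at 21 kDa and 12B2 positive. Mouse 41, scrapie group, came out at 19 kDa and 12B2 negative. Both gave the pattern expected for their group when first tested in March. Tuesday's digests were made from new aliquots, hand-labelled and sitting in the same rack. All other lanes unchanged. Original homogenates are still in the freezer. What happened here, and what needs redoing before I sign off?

Almost certainly 14 and 41 were swapped on Tuesday. Each gave exactly the other's expected pattern, the numbers are easily transposed, and both were right in March. A digestion problem wouldn't plausibly convert two samples in opposite directions and spare the rest.

Check Tuesday's tubes, rack order and loading sheet, and photograph the labels before discarding anything. Then take fresh aliquots from both original homogenates, one tube at a time, with a colleague checking the IDs. Digest them and run with the core antibody and 12B2 beside BSE and scrapie controls. Include Tuesday's leftover digests if you have them, as that shows whether the swap happened before or at loading.

If 14 returns to 19 kDa and 12B2 negative, and 41 to 21 kDa and 12B2 positive, sign off on the repeat. Record Tuesday's two results as invalid through a probable transposition, rather than relabelling them. The rest needn't be redone provided their labels check out, but trace anything else made from those two aliquots.

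If they're still reversed, hold both results and go back to retained brain tissue and the March records. Printed labels with the group and a three-digit ID will help prevent another swap.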